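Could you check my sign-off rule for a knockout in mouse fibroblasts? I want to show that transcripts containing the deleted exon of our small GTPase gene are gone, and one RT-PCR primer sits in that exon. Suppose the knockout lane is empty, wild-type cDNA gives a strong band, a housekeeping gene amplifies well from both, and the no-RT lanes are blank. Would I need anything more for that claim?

No, that would support it. Extra work is needed when a knockout still gives a band, as happens with mouse Rap1a, whose transcribed retrocopies carry the primer sites. Your knockout lane would be empty, and retrocopies can only add signal, so there would be no reason to search for them. The wild-type band shows that the primers work, and the housekeeping product shows that the knockout cDNA amplifies. Present those controls beside the empty lane, and report that transcripts containing the deleted exon are undetectable.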